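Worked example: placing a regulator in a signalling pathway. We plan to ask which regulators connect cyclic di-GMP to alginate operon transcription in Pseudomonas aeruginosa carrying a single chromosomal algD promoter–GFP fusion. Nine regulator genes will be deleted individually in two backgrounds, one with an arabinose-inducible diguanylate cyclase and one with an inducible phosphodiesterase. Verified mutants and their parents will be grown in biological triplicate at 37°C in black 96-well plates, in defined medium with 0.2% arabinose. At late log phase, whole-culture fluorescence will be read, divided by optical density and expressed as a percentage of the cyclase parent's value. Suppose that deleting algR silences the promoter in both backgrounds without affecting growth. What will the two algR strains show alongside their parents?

Reading promoter activity from whole-culture fluorescence works best with bright, often multicopy reporters in hosts such as laboratory E. coli. It assumes that GFP supplies most of the light, or at least that the remainder is constant. Neither is assured here. The fusion is single copy, algD is weakly transcribed in nonmucoid strains, and P. aeruginosa contributes fluorescence from flavins and secreted pyoverdine, especially when defined medium is low in iron.

Pyoverdine is best excited near 400 nm, so narrow GFP optics reject most of it, but even a small spillover can rival a weak reporter. Its production can also vary with cyclic di-GMP and AlgR. Dividing by optical density removes none of this, and a medium blank misses everything the cells make. As an illustration, if background equals the GFP signal in the cyclase parent, complete silencing reads as 50%. Background of that order is plausible here.

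Both algR strains will therefore most likely read well above zero despite their silent promoters. They should fall below the cyclase parent's 100%, but may sit close to the phosphodiesterase parent, which may itself be mostly background. Pigment differences could also separate the two mutants. The remaining signal would not demonstrate AlgR-independent transcription, whether it appears responsive to the messenger or not. Its size must be measured by growing matched reporter-free strains, including both deletions, and subtracting their fluorescence per unit optical density before calculating percentages. Washing cells reduces the pyoverdine contribution, and algD RT-qPCR can confirm silencing. After correction, both mutants should be near zero.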